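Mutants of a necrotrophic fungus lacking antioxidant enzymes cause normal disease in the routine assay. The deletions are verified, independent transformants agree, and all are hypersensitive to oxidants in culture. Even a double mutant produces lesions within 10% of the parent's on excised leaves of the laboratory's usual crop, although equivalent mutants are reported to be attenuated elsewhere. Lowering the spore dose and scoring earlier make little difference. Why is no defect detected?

Most likely, excised leaves of your usual crop are hiding the defect, perhaps by imposing too little oxidative stress. The mutants are demonstrably sensitive, and changing dose and timing has not helped, so I would test several hosts in parallel next.

- The host may be too permissive. Species and cultivars differ in their oxidative response, and necrotrophs can benefit from the cell death it causes. Botrytis antioxidant mutants can look nearly normal on detached tomato yet be attenuated on attached bean, Nicotiana benthamiana or Arabidopsis. Try the host used in the published work, another that your fungus infects and a less susceptible cultivar.
- Excision or inoculation may weaken or bypass defence. Use intact, unwounded plants, with as little nutrient in the inoculum as allows infection. Avoid pregerminating spores, which can increase their oxidant tolerance.
- Your isolate may have other protection during infection. Check whether the remaining antioxidant genes are induced in leaves, and request the published mutant and its parent for comparison.

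To separate these, test the parent and double mutant on all hosts in three independent runs, and fit a strain × host interaction. Include your crop both attached and excised, since either species or excision could be responsible. Stain spare sites with DAB at about 12, 24 and 48 hours to see whether peroxide accumulates around the hyphae, and measure fungal biomass by qPCR as well as lesion size and frequency.

If a defect appears, check that complementation restores virulence and that suppressing the host burst helps the mutant proportionally more than the parent, for example using RBOHD-impaired Arabidopsis if your fungus infects it. Rescue may be partial. If no defect appears even under the published conditions, conclude that these enzymes protect your isolate in culture but contribute little to its virulence in the assays tested.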